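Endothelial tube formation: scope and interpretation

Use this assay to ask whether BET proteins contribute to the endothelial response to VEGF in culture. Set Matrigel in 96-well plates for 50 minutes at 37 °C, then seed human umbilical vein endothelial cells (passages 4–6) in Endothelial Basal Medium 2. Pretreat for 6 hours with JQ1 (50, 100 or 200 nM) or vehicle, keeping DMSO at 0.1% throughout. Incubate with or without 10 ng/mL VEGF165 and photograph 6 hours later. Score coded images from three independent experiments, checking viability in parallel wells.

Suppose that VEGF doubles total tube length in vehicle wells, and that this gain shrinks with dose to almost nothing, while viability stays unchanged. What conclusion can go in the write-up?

Matrigel supplies growth factors as well as a surface, and cells can begin forming cords on it during the six-hour pretreatment. Meanwhile, basal medium gradually stresses them. Either effect would matter if it left no room or capacity for a VEGF response, but the doubling in vehicle wells shows that both remain. DMSO at 0.1% is well tolerated and constant, so it cannot explain a trend with JQ1 dose.

JQ1 could shorten the network by killing cells or slowing their division. Unchanged viability argues against killing, and six hours with VEGF is far too short for proliferation to account for a doubling of tube length, which mainly reflects movement and elongation. Action on unrelated proteins is also unlikely to dominate, since 50 to 200 nM is the range in which JQ1 engages BET bromodomains. The inactive enantiomer would provide additional confirmation.

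JQ1 might also reduce the general ability to form cords. The wells without VEGF already address this: a steady baseline indicates a preferential effect on the stimulated response, while a falling baseline indicates a role in basal network formation as well. Either is compatible with the question asked.

The write-up can state that JQ1 dose-dependently suppresses VEGF-induced tube formation in cultured human umbilical vein endothelial cells without reducing viability, supporting a contribution of BET proteins to this response. The unstimulated values should be reported alongside. The assay does not identify which BET protein is involved or the step at which it acts.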